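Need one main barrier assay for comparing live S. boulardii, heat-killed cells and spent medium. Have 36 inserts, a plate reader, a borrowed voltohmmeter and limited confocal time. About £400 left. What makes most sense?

I'd use 4 kDa FITC-dextran flux, provided your reader does fluorescence. It's cheap and measures leak directly, whereas live yeast tend to raise Caco-2 TEER nonspecifically for roughly the first six hours, possibly by building up on the surface. That could make your live group look protective even with junctions opening. Use the borrowed meter mainly to check monolayers beforehand.

Assuming you're using Caco-2 and looking for protection, I'd do it this way.

1. Split the inserts into three independent runs of twelve. In each, use duplicates of untreated, challenge alone, and challenge with each of your three preparations, plus one cell-free insert and one EGTA control.
2. Grow for about 21 days, then balance the groups by starting TEER.
3. Pretreat apically for two hours, starting at about one yeast per cell to limit overgrowth. Match the killed dose by count, heat at 80°C for 30 minutes, and plate to confirm killing. Make spent medium in your assay medium, filter it and match the pH. Leave out amphotericin.
4. Challenge basolaterally, since healthy monolayers leave little room for improvement. A usual starting point is 10 ng/mL TNF for 24 hours, after overnight priming with 10 ng/mL interferon gamma. Confirm that it increases leak in the first run before treating the rest.
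5. Rinse into warm HBSS, add 1 mg/mL dextran apically, and sample basolaterally at 30, 60 and 120 minutes, replacing the volume and correcting for it.
6. Read in a black plate at about 490 nm excitation and 520 nm emission against a standard curve. Calculate apparent permeability, treating each run as one replicate. Keep samples and standards at the same pH, because acid dims FITC and can mimic protection.

Dextran and plates should fit your budget, but price the cytokines first. If they're too dear, hydrogen peroxide is a cheap challenge, though it needs a dose pilot. TEER suits a time course with filtered spent medium, but won't compare all three fairly, so if you lack fluorescence, measure phenol red flux by absorbance. Fix the membranes afterwards, and save the confocal time for ZO-1 staining of the most informative groups.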